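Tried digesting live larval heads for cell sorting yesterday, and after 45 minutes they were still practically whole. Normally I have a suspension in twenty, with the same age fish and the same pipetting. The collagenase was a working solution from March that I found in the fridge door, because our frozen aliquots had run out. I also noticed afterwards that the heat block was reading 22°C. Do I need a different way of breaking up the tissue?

No, your usual method should be fine. Collagenase loses activity when stored in solution in the fridge, and it works much more slowly at 22°C, so together they easily explain intact heads. The old enzyme is probably the bigger problem.

Make a fresh solution from powder, or borrow a frozen aliquot, and use your normal concentration. Check that the buffer matches your usual recipe, since collagenase needs calcium. Set the block to your protocol's temperature, typically 28 to 37°C, verify it with a thermometer in a tube of water, and prewarm the enzyme. The block may simply have been switched on without heating.

Before booking another sort, try a few spare heads, pipetting every five minutes. They should be visibly coming apart by ten to fifteen minutes and in suspension around twenty. If they aren't, try another lot of enzyme. If you can't get collagenase in time, 0.25% trypsin-EDTA at about 30°C is a reasonable substitute, stopped with serum, although it can strip surface epitopes if you sort with antibodies.

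Avoid compensating with harder pipetting or a much longer digest, because both cost you viable cells. Discard the March tube and freeze the new batch in single-use aliquots at -20°C.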